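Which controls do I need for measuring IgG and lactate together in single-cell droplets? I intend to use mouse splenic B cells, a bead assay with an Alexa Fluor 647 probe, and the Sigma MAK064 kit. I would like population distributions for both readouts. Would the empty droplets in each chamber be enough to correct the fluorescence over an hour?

Most people would normalize to the empty droplets and throw out any odd traces. Empties do control for photobleaching, but they stay stable while the probe fades in some 10–60% of droplets that contain both a cell and the kit. Cells without kit stay stable too, so neither control reveals the problem alone. Faded droplets give no usable IgG measurement, and throwing them out shifts your lactate distribution downward.

Run the same cells without kit in parallel, collecting frames about every ten minutes. For each occupied droplet, measure A647 across its full area, because the bead-to-droplet ratio may look normal despite dye loss. Then calculate 100 × (first value − minimum later value) / first value. The occupied, kit-free droplets supply your threshold, which is their median loss plus three standard deviations. Expect about 10%, but use your own figure. Review droplets above it for tracking faults and state their fraction in every condition.

Give those cells an IgG entry of "unmeasurable" instead of zero. Build the lactate distribution with them included, and build the IgG distribution from the kit-free run.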